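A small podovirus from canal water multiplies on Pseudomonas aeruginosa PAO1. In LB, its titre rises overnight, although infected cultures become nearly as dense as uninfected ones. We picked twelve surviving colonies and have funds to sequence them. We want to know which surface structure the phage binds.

Suppose a culture starts with N cells, a fraction f of them receptor mutants. If a fraction s of sensitive cells escapes, mutants make up roughly f/(f + s) of survivors. With f near 10⁻⁵, even 1% escape leaves only one mutant per thousand survivors. These twelve colonies are therefore probably sensitive.

So first reduce s. Cells displaying little receptor can escape, and display can depend on medium. Grow 10⁵ CFU/mL for 24 hours, with and without one phage per cell, in LB and in MOPS acetate minimal medium with calcium and iron. Choose a medium giving visible clearing and a low infected-to-control ratio of growth curve areas. Keep it from preculture through validation.

Once s is negligible, only wells containing mutants grow. Poisson sampling leaves a fraction exp(−fN) clear, so K clear wells out of 90 give f = −ln(K/90)/N. Purify independent survivors, confirm resistance and lost adsorption, sequence them with the parent, and complement.

Reports on medium effects are mixed, so let your own curves decide.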